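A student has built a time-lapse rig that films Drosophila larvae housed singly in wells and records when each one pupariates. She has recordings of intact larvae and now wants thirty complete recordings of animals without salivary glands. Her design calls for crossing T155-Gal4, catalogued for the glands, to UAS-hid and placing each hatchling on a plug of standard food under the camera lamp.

**Question 1. Pairing a catalogued gland driver with hid is the usual choice, so why will it fail to give her recordings?**

With hid, T155 produces no surviving larvae. The same is true of AB1, C147 and 34B. Expression in indispensable tissues is the presumed cause, although this is inferred from the deaths. Filling more wells is unlikely to help, and blaming the deaths on gland loss would exaggerate how much larvae need the organ.

**Question 2. How should she produce and house the animals?**

Above all, she should switch to hsp70-Gal4 derived from GawB and leave it unshocked. It drives expression in the glands of every instar without heating. She should verify the construct, for which a third-chromosome insertion works, and cross it to UAS-nuclear-GFP to see that only glands glow at each instar in her rig. She then crosses it to a combined UAS-hid, UAS-nuclear-GFP stock.

The animals belong at 25°C from egg laying until pupariation. She should measure the temperature inside a lit well, which must remain under 30°C to avoid body-wide Gal4 induction. Although expression is still specific at 29°C, a lamp could erase that margin. Heat shocks and Gal80ts shifts to 30°C or above are ruled out.

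Each well needs fresh paste made from roughly equal amounts of dry yeast and water. It must stay moist, as the glands are believed to lubricate food.

**Question 3. How does she validate the ablation and choose the number of wells?**

Living hid larvae should lack detectable glands, while reporter-only larvae show them clearly. Stray green nuclei reveal unwanted induction. Survival, delay and the timing of gland loss remain unquantified, so she needs a pilot in the rig. She then loads at least 30/p hatchlings, with p set to the lower confidence limit of the fraction pupariating. Survival alone cannot show that nonessential tissues were spared.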